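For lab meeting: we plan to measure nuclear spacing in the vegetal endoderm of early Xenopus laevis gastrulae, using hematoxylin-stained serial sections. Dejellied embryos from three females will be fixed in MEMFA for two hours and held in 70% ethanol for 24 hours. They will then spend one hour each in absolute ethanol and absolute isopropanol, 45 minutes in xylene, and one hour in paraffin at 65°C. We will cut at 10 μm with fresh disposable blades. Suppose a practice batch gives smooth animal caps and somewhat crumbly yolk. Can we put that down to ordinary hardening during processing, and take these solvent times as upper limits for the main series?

We should start with what the solvents do besides replacing water. Alcohols and xylene extract lipid and harden protein, and hot wax adds to the hardening. Vegetal cells are packed with yolk platelets, so brittle yolk beneath a smooth animal cap is quite compatible with overprocessing. Fresh blades make a dull edge unlikely, while two hours in MEMFA and a day in 70% ethanol are routine for these embryos.

But what would we see with too little processing? The cap is only a few cells thick and exchanges fluids quickly, whereas the vegetal mass is the thickest, densest part of an embryo over a millimeter across. If water or xylene remained there, wax would support it poorly, and we would again get smooth caps and crumbly yolk. The cap therefore cannot tell us that the center was adequately infiltrated.

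Do the times settle it? An hour is probably enough for a small solvent molecule to cross this distance, but we go straight from 70% to absolute ethanol, and no changes of any bath are specified. The blastocoel also carries fluid from one bath to the next. Wax penetrates more slowly, and any xylene carried into our single hour of paraffin will soften the block. We cannot exclude incomplete exchange, and if that is the cause, capping the times could lock in the fault. It matters because cracks and lost fragments would displace or remove the very nuclei whose spacing we want.

We should therefore not treat these times as upper limits yet, since the two explanations call for opposite remedies. We can split one fixed clutch among the present schedule, a shorter one, and a longer one with fresh changes of alcohol, xylene and wax, then use whichever leaves the vegetal endoderm intact for the main series.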